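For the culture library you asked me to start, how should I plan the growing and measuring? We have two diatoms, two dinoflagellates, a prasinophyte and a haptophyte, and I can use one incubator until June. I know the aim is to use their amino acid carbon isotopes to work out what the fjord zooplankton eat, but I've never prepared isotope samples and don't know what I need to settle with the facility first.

Grow three independent cultures of each species under the same conditions, giving 18 samples, and aim to finish harvesting by April so there's time for repeats. Start the dinoflagellates first, as they're usually slowest.

Use 1 to 2 L of f/2 or L1, with silicate for the diatoms, at fjord salinity. Try 10 to 15 °C if the strains tolerate it, with about 100 µmol photons per square metre per second for 16 hours daily. Acclimate through two transfers, work aseptically and avoid organic buffers. If space is tight, grow one replicate of every species per round.

Harvest in late exponential growth, since old cultures accumulate bacteria. Centrifuge gently, freeze and freeze-dry, aiming for 20 mg dry mass, and archive half. Precombusted glass fibre filters suit cells that pellet poorly.

Before scaling up, ask the facility:

- How much material do they need, and do they accept filters?
- Will they do the hydrolysis and derivatization, and at what cost and turnaround?
- Can they resolve threonine, valine, leucine, isoleucine, phenylalanine and ideally lysine? Insist on isoleucine for both cultures and zooplankton, since diatoms and prasinophytes can overlap without it.
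- Can they run the zooplankton with the same method and standards?

Send one trial pellet early, while you can still regrow things, and confirm it gives a clean isoleucine peak. Once the cultures are measured, check that each pair of groups separates on the amino acids you'll also have for the zooplankton. With only one species each, the prasinophyte and haptophyte won't capture their groups' variation, so spend any spare capacity on more species, ideally fjord isolates.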